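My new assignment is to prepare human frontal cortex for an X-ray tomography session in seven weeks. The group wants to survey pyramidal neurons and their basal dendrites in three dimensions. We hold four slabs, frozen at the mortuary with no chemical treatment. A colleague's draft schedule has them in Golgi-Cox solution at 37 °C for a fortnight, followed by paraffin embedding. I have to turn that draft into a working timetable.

What worries me is the incubator. Nothing has inactivated the enzymes in this cortex, so heat will hasten its breakdown along with diffusion, and I could arrive at the scanner with few neurons to image. I would rather use an ice-water bath and spend 30 days. A cold fortnight might show the somata but would miss branches and spines.

On day 0, I will have the stain already cold, with mercuric chloride, potassium dichromate and potassium chromate at 1% apiece. Each slab gets just enough thawing for a 3 mm cut and goes directly in. The bath needs a lightproof lid and an ice rota that includes weekends. Cold solution changes fall on days 1, 8, 15, 22 and 28, and embedding begins on day 30.

Cortex does stain this way, but the severalfold gain in neurons is known mainly from cerebellum. I will therefore run one matched scrap warm and compare 100 µm sections under the microscope before scanning. Warmth may show longer dendrites, but our survey depends more on having plenty of cells.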